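Bacteria can round up and burst in lysozyme while some of their wall apparently remains undigested. Those scraps, perhaps shielded from the enzyme, probably hold contaminating proteins together and follow your complex through purification. Break the cells with detergent first, digest afterward, and the preparation is cleaner.

Now think of clumped cellulose powder in sulfuric acid. After the standard hour, some is still solid, probably because acid creeps so slowly into it, and your glucose figure comes out low. Each time, the chemistry is suitable, but part of the sample seems to be out of reach.

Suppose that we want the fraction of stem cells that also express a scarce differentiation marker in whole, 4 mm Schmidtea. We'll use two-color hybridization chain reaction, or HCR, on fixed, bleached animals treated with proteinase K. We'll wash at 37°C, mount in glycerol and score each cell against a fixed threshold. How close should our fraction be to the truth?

Our probes must get in, just as the enzyme and acid must, and fixed tissue probably restricts them. Digestion helps them reach deep cells, but leaves those cells little brighter. The scarce marker is likely to drop below threshold first, so expect to underestimate the double-positive fraction.

We can't smash this sample, because we need its cells in place. What works in planarians, though the mechanism isn't established, is DEEP-Clear S1. Give it after bleaching, for thirty minutes at 37°C, and both depth and brightness improve markedly. Leave out the protease, which then adds nothing. Wash the probes out at room temperature for about three times the signal, checking specificity with a biological negative. And keep that glycerol, because in Scale S4 your fluorescence will disappear.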